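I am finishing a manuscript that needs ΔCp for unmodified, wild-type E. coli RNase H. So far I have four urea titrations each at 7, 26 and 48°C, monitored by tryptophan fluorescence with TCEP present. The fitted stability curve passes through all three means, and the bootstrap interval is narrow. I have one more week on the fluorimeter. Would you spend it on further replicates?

Spend the week on new melts at 15, 20, 34 and 41°C, and take 7°C out of the main fit. Below 15°C, this protein's apparent stability reaches a plateau, so your coldest mean probably sits too high and makes ΔCp too small. TCEP does not prevent this, although the effect hinges on one cysteine and is absent from the cysteine-free variant. Its physical basis is still unsettled.

Your perfect fit is automatic with three means and three parameters, and the bootstrap measures only scatter. I would proceed as follows.

1. Collect at least duplicates at each new temperature, letting the cooler samples stand overnight or longer.
2. Fit 15 through 48°C with ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using absolute temperatures. Ts locates the stability maximum, where the unfolding enthalpy is ΔHs.
3. Calculate the expected ΔG at 7°C. An excess beyond the combined replicate and prediction uncertainty justifies the exclusion.
4. Tabulate ΔCp for lower limits of 7, 15 and 20°C, looking for a jump followed by little change.

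Publish that table, and show the excluded measurements as open symbols.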